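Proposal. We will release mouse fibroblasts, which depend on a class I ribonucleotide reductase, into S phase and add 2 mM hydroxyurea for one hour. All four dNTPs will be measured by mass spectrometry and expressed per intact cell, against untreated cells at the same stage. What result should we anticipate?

Review. You will be measuring precursors while slowing the process that uses them, and lower demand can make a pool expand. That probably explains why most dNTPs can rise relative to NTPs in hydroxyurea-treated Sulfolobus, although such findings are mixed and need confirming in each system.

A surplus requires production to continue, however. Your cells depend on the class of reductase whose essential radical hydroxyurea quenches, so their forks slow because supply has been cut.

Predict the usual depletion, typically clearest in dATP and dGTP, without requiring that all four fall. Your planned panel will show which do, so run it as written and read marked decreases as restricted supply.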